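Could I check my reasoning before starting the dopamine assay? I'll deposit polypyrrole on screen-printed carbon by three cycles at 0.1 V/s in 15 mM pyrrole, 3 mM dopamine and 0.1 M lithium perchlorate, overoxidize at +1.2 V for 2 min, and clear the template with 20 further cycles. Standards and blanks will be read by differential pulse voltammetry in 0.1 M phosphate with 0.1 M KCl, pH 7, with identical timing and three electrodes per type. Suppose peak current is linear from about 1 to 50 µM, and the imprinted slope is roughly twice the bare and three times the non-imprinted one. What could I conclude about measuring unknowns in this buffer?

The obvious reading is that you have a working calibration, with imprinting improving sensitivity. Could the film change what produces the peak, say by making it depend on adsorbed dopamine rather than diffusion? It could, and some binding is the whole purpose. But that would bias unknowns only if they accumulated dopamine differently from the standards, or saturated the sites. With the same buffer and timing, they should behave alike, and your linear response argues against appreciable saturation.

So the calibration holds. You can read unknowns from about 1 to 50 µM off the imprinted curve, diluting anything higher, with roughly twice the bare electrode's sensitivity and precision estimated from your replicates.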